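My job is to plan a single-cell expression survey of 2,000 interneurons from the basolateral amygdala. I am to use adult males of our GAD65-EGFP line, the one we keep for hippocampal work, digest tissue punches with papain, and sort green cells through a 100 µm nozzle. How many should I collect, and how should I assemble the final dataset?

Everything entering this dataset is chosen by one marker whose reputation comes from elsewhere. A different tissue holds different populations, and some may express it too. CD33 signals myeloid commitment in postnatal marrow, yet in fetal liver it appears broadly on blood stem and progenitor populations.

If my reporter is similarly broad, I will have too few interneurons and attribute excitatory transcripts to them. In fact, limited staining evidence suggests that roughly a third of its green cells in this nucleus are principal neurons, for unknown reasons. Tidier sorting won't remove cells that really fluoresce.

I'll stain sections from several mice for CaMKII to get our own fraction, and provisionally aim for 3,000 usable green cells. I'll classify each by Slc17a7 versus Gad1, Gad2 and Slc32a1. If hardly any come out excitatory, I'll check for misclassification or selective loss during dissociation and gating.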